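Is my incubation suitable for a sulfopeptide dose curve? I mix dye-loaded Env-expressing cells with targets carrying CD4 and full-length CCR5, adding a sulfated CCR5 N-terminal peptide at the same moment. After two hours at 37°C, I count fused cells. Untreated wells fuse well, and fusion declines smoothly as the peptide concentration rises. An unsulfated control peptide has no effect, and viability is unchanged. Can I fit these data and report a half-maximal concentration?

A hasty verdict that your schedule understates the peptide's effect would confuse competition with rescue. Your incubation is suitable.

The scheduling concern arises when CCR5 lacks its N-terminus and the peptide must substitute for it. Engagement of that shortened receptor apparently takes hours and depends on bound peptide. To measure its capacity, one keeps peptide present during a whole two-hour hold at about 27°C, then warms to 37°C.

Your targets carry full-length CCR5. Env uses the attached N-terminus, so fusion does not wait on a peptide-dependent assembly step. The free peptide is acting as an inhibitor, and it is already there when the cells meet.

For each well, divide fused cells by fused cells plus unfused targets touching an effector. Express that fraction as a percentage of the untreated value, and fit a logistic curve against log concentration. Check that your doses extend well to either side of the midpoint. Report the IC50 with uncertainty from independent experiments, along with the incubation conditions and CCR5 surface level.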